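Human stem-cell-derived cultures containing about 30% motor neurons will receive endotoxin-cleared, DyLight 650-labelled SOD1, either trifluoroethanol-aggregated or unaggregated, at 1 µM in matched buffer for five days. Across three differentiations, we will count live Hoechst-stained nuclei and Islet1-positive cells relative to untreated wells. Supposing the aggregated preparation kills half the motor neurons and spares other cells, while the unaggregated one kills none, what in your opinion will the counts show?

Hoechst stains the nuclei of every cell type, so the live nuclear count, with condensed and fragmented nuclei excluded, measures survival of the whole culture. Islet1 picks out the motor neurons within it. Because they make up only about 30% of the cells, a loss confined to them appears at full size in the Islet1 count and is diluted in the total.

For every 100 cells in an untreated well, about 30 are motor neurons and 70 are other cells. Killing half the motor neurons leaves 15 plus 70, or 85 cells, assuming the other cells carry on as they do in untreated wells.

One might wonder whether the DyLight label contributes to the death. The unaggregated protein carries the same dye at the same protein concentration in matched buffer and kills nothing, so the label alone is not a plausible cause. Whether a different aggregated protein would also kill motor neurons is a separate question. It would matter for a claim that the toxicity is unique to SOD1, but it changes neither these counts nor the comparison between aggregated and unaggregated SOD1.

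Wells given the aggregated preparation should therefore show Islet1-positive counts at about 50% of untreated and total live nuclei at about 85%. Islet1-negative counts should stay near 100%, and the motor neuron share of surviving cells should fall from 30% to about 18%, which is 15 out of 85. Wells given unaggregated SOD1 should remain near 100% on both counts, with motor neurons still at about 30%.

Normalise each differentiation to its own untreated wells. The 15% fall in total nuclei will be the harder change to resolve with three differentiations, so the clearest display of selective death will be the halved Islet1-positive count beside the unchanged Islet1-negative count.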